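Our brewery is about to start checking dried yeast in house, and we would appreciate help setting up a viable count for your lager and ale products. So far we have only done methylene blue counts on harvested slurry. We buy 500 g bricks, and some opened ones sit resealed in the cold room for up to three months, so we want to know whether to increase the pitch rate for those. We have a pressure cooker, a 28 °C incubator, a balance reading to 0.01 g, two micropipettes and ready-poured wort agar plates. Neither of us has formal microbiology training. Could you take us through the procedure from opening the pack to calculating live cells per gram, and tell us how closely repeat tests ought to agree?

Pressure-cook tips, bottles and 0.9% saline for 20 minutes at 15 psi, then cool. Open the pack with sanitised scissors, sprinkle 1.00 g onto 99 mL saline at 25 to 30 °C, wait 15 minutes, then swirl for five.

Make five successive transfers of 1 mL into 9 mL saline, mixing and changing tips each time. Spread 0.1 mL of the last three tubes on duplicate plates with a sterile spreader, plus a saline-only blank. Incubate upside down at 28 °C for three days.

Average plates with 30 to 300 colonies. Multiply by 1 million for tube three, ten million for tube four, or 100 million for tube five to get live cells per gram, so 80 colonies from tube five means 8 billion.

Separate weighings should agree within about 20 to 30%. Test a fresh brick alongside, and if an opened one is repeatedly lower beyond that, multiply your pitch by fresh count divided by opened count.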